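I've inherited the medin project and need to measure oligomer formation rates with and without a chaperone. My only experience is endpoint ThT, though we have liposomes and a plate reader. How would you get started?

I'd start with continuous ThT kinetics, then add liposome leakage as a proxy for oligomers.

1. Isolate medin monomer by gel filtration just before use and keep it on ice in low-binding tubes, since stray seeds ruin reproducibility.
2. Try six concentrations from 5 to 50 µM with 20 µM ThT, in triplicate in a sealed, nonbinding plate. Read every five minutes at 37 °C, with excitation at 440 nm and emission at 480 nm.
3. Repeat one concentration at chaperone to medin ratios of 1:100, 1:10 and 1:2, with no seeds, 2% seeds and 30% seeds. Fit the curves in AmyloFit to see which step is inhibited.
4. Take about eight fresh aliquots across parallel ThT-free reactions and add them to liposomes loaded with 50 to 70 mM calcein. If yours are empty, remake them with dye and remove the excess by gel filtration. Normalise release to buffer and 0.1% Triton, including monomer and chaperone controls.
5. Compare the initial rise and peak of activity across aggregation time. Also add chaperone just before the leakage assay, to distinguish reduced formation from masking of existing oligomers. Suspect masking if leakage falls more than your fits predict, in which case the active oligomers needn't come from the inhibited step.

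Leakage reflects both formation and loss of active species, so report apparent rates. For absolute rates, or if leakage is weak or masked, quantify oligomers over time by gel filtration and immunoassay.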